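A microbiologist testing honey would naturally assume that any antibacterial activity removed by catalase was due to peroxide, which that enzyme destroys. Yet catalase also blunts methylglyoxal, a second antibacterial ingredient, possibly by binding it. The peroxide share can therefore come out too high.

The error can run the other way. BES is meant to shut down methanogenic microbes, but in oxygen-rich lake water it sometimes boosts methane from another source, perhaps photosynthetic bacteria, and their share comes out too low. In both assays, one reagent shifts two processes and the instrument reports only their sum.

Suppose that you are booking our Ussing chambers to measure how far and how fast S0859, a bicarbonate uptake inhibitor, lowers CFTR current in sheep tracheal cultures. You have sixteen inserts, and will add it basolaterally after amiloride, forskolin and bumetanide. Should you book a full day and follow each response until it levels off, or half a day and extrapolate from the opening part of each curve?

Our amplifiers also report a sum, so any other current that S0859 changes will be scored as altered bicarbonate transport. In human bronchial cultures, the drug behaves more like BES than catalase: it produces a small opposing rise. This survives CFTR block and is inhibited by CaCCinh-A01, so it probably flows through calcium-activated chloride channels. It also fades, which makes the opening stretch the least trustworthy. If sheep cells share it, extrapolation would understate early inhibition and distort both your estimates.

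Book the full day, and include CFTRinh-172-treated inserts given S0859 or vehicle. If those match, fit normally. If there is a rise, start fitting after it, and check that a later start leaves the time constant unchanged. Use apical CaCCinh-A01 only after confirming that it eliminates the rise without reducing CFTR current. Subtraction of the blocked response is acceptable only when it comes back to baseline, since in some preparations it sinks lower and you would be subtracting real inhibition.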